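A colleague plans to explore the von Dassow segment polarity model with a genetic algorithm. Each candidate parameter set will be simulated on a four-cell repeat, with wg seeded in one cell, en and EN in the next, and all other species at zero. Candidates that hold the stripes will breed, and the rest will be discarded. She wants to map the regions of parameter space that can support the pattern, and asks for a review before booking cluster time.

Before scoring any candidate, solve for the steady state of its ci and ptc subnetwork, and start the cells outside the en stripe there. Embryos express ci and ptc before en, and the planned start leaves them out. In random four-cell screens of this model, starting them at zero misses most sets that can form the pattern, and the solved start gives about six times as many successes. A genetic algorithm that scores candidates the same way risks discarding capable parents in every generation.

Put these steps inside the fitness function, so that they are repeated after every mutation or crossover.

1. Hold EN and HH at zero, and solve the five steady-state equations for ci, CI, CN, ptc and PTC with the candidate's own parameters.
2. Give those values to all cells outside the en stripe, including the wg cell. Keep all five at zero inside the stripe.
3. Set wg to 1 in one cell of each repeat, and en and EN to 1 in its posterior neighbor.
4. Put intracellular and extracellular WG at the transport and decay steady state for that wg pattern. This step seems to add little.
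5. Leave the remaining species at zero, then simulate and score as planned.

Many candidates will still fail. Even among randomly drawn sets that pass the model's approximate bistability rules, only about four in ten pattern from this start, compared with fewer than one in ten from zeros.

Those sizes belong to random sampling, and a search that concentrates on its own winners may gain a different amount. To check what the change does here, score the first generation and one later generation from zeros as well. Let the scores from the solved start decide which candidates breed, and book the cluster once that initializer is in place.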